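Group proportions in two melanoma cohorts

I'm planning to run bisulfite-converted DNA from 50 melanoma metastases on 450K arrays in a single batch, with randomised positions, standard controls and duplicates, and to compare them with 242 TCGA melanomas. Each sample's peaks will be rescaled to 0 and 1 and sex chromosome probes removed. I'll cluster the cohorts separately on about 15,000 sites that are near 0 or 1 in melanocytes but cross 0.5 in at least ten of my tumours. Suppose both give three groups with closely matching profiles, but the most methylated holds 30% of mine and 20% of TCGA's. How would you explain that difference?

Your cohorts differ in laboratory and processing, so I would first consider whether batch effects could create the groups. That would take large, coordinated shifts at sites starting near 0 or 1, reproduced independently in both datasets. Your single randomised batch, peak rescaling and closely matching profiles make this unlikely, although small residual shifts could move a few borderline tumours.

Tumour content would not cancel so neatly. Rescaling aligns peaks dominated by sites where tumour and normal cells agree, so it does not undo dilution of tumour-specific methylation by immune or stromal cells. TCGA includes many lymph node metastases and some primaries, and purer specimens in your series could put more tumours in the top group. Matching profiles argue against a large purity difference, but a modest one could contribute.

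The gap itself, however, is only five tumours: you would have 15 where TCGA's proportion predicts ten. Its standard error is roughly six to seven percentage points, so ten points is about one and a half standard errors, with p around 0.12. Clustering separately adds further variation because each cohort sets its own boundaries.

I would read this as the same three groups recurring at proportions compatible with ordinary sampling variation, perhaps with a contribution from specimen mix. It would not establish that your metastases are enriched for the highly methylated type. To pursue it, assign both cohorts using one set of centroids, restrict TCGA to metastases and compare at similar estimated purity.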